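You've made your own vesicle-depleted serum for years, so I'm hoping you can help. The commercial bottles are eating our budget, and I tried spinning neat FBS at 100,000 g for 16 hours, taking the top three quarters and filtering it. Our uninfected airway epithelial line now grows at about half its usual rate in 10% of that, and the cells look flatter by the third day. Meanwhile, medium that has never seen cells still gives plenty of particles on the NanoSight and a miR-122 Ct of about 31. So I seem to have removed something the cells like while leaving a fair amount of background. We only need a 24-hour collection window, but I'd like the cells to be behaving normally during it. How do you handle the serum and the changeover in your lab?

I don't have a lab or firsthand experience, but I would grow the cells in normal serum and use depleted or serum-free medium only for the 24-hour collection. Your reading is probably right: neat serum is too viscous to clear efficiently, yet a long spin still removes useful proteins and lipoproteins. Slow growth by day three may matter little over one day.

Here is how I would set it up:

- Dilute FBS to 20% in basal medium and spin at 100,000 to 120,000 g for 18 hours at 4°C. Take the upper three quarters without disturbing the loose bottom layer, filter at 0.22 µm, and dilute for use.
- Grow cells to about 70% confluence, wash twice with warm basal medium, and add collection medium. Residual growth medium can undo much of your depletion.
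- Pilot 2%, 5% and 10% depleted serum alongside serum-free medium with insulin, transferrin and selenium, using normal medium as the reference. Choose the lowest serum level that preserves cell number, morphology, about 95% viability and a response relevant to your experiment at 24 hours.

Expect some background to remain. NanoSight also counts lipoproteins and protein aggregates, and much serum miR-122 is protein-bound and pellets poorly. Measure basal medium and your diluent to exclude other particle sources, and compare the Ct with untreated 10% serum medium and a no-template control to see how much you removed. Then take a cell-free medium blank through every isolation, since bovine and human miR-122 cannot be distinguished by your assay.

If the cells struggle even over 24 hours, try a defined airway medium without pituitary extract, or shorten collection to 12 to 16 hours. If background is the bigger problem, passing serum through a 100 kDa ultrafilter removes particles more thoroughly, though it also removes much protein and needs the same pilot. Commercial serum remains an affordable fallback at 2% for collection alone, when one 50 mL bottle makes 2.5 litres.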